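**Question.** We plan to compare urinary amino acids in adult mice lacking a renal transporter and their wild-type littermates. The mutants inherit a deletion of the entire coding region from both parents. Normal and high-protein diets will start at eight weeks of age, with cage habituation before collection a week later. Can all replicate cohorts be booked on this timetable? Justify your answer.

**Model answer.** Genetic background is the usual objection, but littermate controls address it.

The timetable also assumes that a nominally inactive gene supplies no function on the collection day. Such assumptions fail when a little product remains and a little is enough. In bacteria, for instance, an uninduced plasmid can leak enough enzyme to restore a mutant's polysaccharide production. After induced kidney deletion, the source is previously made protein: LAT4 lingers in cortex for weeks, weakening the phenotype and pushing collection to about five weeks after induction.

Either problem requires a functional gene to be present, or to have been present earlier. These mice have lacked the coding region since conception, so their kidneys have never made the transporter, and there is nothing to decay. Book every cohort as proposed, with a week of dietary adaptation and collection at nine weeks of age.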